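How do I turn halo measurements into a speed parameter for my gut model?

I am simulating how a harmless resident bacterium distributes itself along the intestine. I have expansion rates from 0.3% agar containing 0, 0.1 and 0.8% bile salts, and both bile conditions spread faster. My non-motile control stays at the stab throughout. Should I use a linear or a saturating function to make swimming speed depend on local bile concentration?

Fit neither yet, because you could be building a property of your plates into your simulated cells. Bile salts can weaken 0.3% agar at both of your doses, letting unchanged swimmers advance faster. Your control cannot exclude this, since non-motile cells may stay put in either gel. The evidence for softening is limited and supplies no correction factor. Check your own preparation by comparing how far identical beads sink into sterile plates in a fixed time at assay temperature.

Get the model parameter from liquid instead. Grow and film cells in broth at each bile concentration, calculate speed as path length divided by time, and record the motile fraction. Fit your function to those speeds.

For a supporting plate comparison, grow cultures to mid-log with and without bile, wash gently, and stab straight into one batch of bile-free agar. Read the halos early. Both groups now face the same gel, but cells may recover once bile is gone, so equal halos would not justify deleting the bile term from your model.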